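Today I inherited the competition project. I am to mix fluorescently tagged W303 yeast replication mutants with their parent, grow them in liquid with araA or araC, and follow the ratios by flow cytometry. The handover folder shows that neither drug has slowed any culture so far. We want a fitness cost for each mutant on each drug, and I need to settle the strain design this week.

Most people would reach for hENT1 plus deoxycytidine kinase (DCK), but that could leave araA poorly activated. My main obstacle is the first phosphorylation, and native uptake should suffice in defined medium minus thiamine, adenine, uracil and leucine. So I'll use that medium, make every competitor prototrophic, and integrate two human kinases: adenosine kinase for araA and DCK for araC. I'll skip the transporter. Since liquid doses are uncertain, I'll first titrate from 10–20 μM until an engineered Pol δ proofreading mutant slows while its engineered parent keeps growing.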